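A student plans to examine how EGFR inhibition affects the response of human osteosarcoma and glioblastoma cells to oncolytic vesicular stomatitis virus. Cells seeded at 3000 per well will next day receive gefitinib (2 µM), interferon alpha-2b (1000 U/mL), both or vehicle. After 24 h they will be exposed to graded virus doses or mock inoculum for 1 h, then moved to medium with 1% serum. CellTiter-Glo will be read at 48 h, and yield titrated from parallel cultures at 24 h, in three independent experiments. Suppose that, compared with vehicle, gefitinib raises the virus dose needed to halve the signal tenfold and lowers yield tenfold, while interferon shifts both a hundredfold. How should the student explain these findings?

Needing more virus to halve the signal indicates protection, and the lower yield independently indicates reduced virus production.

Gefitinib could conceivably mimic this by killing cells or depressing metabolism. However, 2 µM usually causes at most modest growth inhibition in these tumour types. Normalising each curve to its own treated, mock-infected wells removes a proportional loss of ATP signal. Fewer cells would also receive more virus each, which would tend to make killing easier. Explaining the yield through cell loss alone would require roughly 90% fewer cells, and such loss, or comparably severe metabolic depression, would be obvious in the mock wells. Toxicity is therefore an unlikely explanation.

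The student should conclude that gefitinib makes these cells less permissive to the virus and antagonises oncolysis, with a tenfold effect against interferon's hundredfold effect. Interferon's protection shows that the cells retain a functional antiviral response. A plausible explanation for gefitinib is that EGFR signalling normally restrains that response or otherwise supports viral entry and replication. These results do not distinguish those routes. Measuring interferon-stimulated genes and testing whether JAK inhibition abolishes gefitinib's protection would help separate them.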